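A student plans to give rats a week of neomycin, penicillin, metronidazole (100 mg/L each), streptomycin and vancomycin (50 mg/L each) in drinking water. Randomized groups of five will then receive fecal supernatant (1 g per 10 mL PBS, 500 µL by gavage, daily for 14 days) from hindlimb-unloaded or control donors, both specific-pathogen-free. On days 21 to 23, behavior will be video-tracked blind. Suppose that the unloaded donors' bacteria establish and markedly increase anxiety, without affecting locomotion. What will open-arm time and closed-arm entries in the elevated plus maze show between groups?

Open-arm time reflects avoidance of exposed space, while closed-arm entries mainly track general activity. The question is whether the preparation could blur that separation.

The antibiotics are one possible source of malaise. Metronidazole is bitter and can be neurotoxic, neomycin and streptomycin can damage the inner ear, and penicillin and vancomycin can loosen stools. However, ordinary drinking gives roughly 10 mg/kg of metronidazole daily, well below neurotoxic doses, and oral aminoglycosides are barely absorbed. Both groups receive the same dilute mixture and have two weeks to recover.

The transplant could also make rats unwell, reducing exploration in a way that resembles anxiety. Besides bacteria, supernatant carries endotoxin and metabolites, but each dose represents only about 50 mg of feces from pathogen-free donors, little for an animal that normally eats its own droppings. The 500 µL of PBS is a trivial salt and fluid load. Preparation in air kills some anaerobes, but establishment is given. Sickness would have to be substantial and specific to one donor group, which is unlikely and would conflict with unchanged locomotion.

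Finally, daily restraint and gavage could lower open-arm time in everyone. This would hide the effect only if controls almost never left the closed arms, and two weeks of handling usually brings habituation.

Recipients of unloaded-donor material should therefore spend clearly less time in the open arms, while closed-arm entries remain similar between groups. That pattern supports increased anxiety-like behavior without reduced activity.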